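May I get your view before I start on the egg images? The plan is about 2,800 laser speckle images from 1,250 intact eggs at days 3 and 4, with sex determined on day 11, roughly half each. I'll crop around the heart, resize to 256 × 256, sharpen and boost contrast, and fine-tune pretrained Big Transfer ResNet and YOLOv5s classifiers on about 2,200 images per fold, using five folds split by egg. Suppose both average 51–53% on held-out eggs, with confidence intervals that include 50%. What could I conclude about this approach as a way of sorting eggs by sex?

Let's start with how much we could have missed. Our independent units are eggs, and 1,250 give a 95% interval of roughly three points either way. An observed 51–53% therefore leaves room for about 56% at best, whereas sorting needs something like 95%.

Could bad labels hide a good classifier? Even with 5% of eggs mis-sexed, a true 90% would still read about 86%. We would need nearly random labels, which is implausible by day 11, when the gonads differ clearly.

Could preprocessing have discarded the signal? Cropping removes peripheral vessels, resizing loses fine branches, and contrast adjustment can erase absolute flow differences. That limits how widely we can generalise, but a feature strong enough to sort eggs would have to lie almost entirely in what we removed. Since the gonads have not visibly differentiated at days 3 and 4, a weak or absent vascular difference is likelier.

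Provided training ran normally, we can conclude that these images, processed this way and given to these two models, do not sex eggs usefully. The extra one to three points are not evidence of a signal. We should report a negative result with its upper confidence limit, leaving open small differences, later ages and other measurements.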